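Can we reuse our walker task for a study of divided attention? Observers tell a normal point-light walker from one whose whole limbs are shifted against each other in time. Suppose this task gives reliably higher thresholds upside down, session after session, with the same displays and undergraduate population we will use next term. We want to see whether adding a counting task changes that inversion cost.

An inversion cost can depend on what gets scrambled. With two fighters drawn in short-lived dots, whole-limb shifts give about equal upright and inverted thresholds, and you obtain a roughly twofold cost by offsetting the joints within each limb differently.

On your description, though, the cost you need already appears repeatedly with your own walker and population, so there is no reason to switch. Measure both thresholds with and without counting, divide inverted by upright for each observer, and compare the ratios. Keep your whole-limb shifts.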